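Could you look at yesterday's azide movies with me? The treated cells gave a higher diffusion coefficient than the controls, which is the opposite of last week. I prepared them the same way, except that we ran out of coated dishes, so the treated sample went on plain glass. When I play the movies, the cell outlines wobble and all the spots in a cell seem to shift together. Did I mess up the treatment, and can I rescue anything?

Your treatment was probably fine. Wobbling outlines and spots shifting together mean that the cells themselves were moving, almost certainly because they didn't stick to the plain glass. The tracker adds that movement to the particles' own, which can easily make slowed particles look faster than the controls.

To confirm it, plot the frame-to-frame steps of several spots in one cell. They should rise and fall together much more than in the controls. If neighbouring cells wobble independently, it's poor attachment, whereas the whole field moving together points to drift or vibration.

You may be able to rescue some of it. Work on copies, and first look for cells that stayed still, choosing them by their outlines rather than their diffusion values. For the rest, crop each cell, register it to its outline or diffuse background with a rigid-body correction (StackReg in Fiji does this), and track again. If the outline is too faint, use the changing separation between pairs of spots, which cancels shared translation. The MSD of that separation is the sum of the two spots' MSDs, so halve it for their average. Put the controls through the same analysis, and check that their values barely change.

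Neither correction fixes rolling or blur within a frame, so drop cells that do either. I'd treat whatever survives as provisional, since treatment and surface both differed, and wouldn't pool it with last week's data.

The clean answer is a repeat with both samples on the same surface. You can coat plain dishes yourself by covering the glass with 1 mg/ml concanavalin A for 10 to 20 minutes and rinsing. Let the cells settle for ten minutes, then gently wash off loose ones, keeping azide in the treated sample's wash so that it doesn't recover. An agarose pad made with the matching medium and drug also works. Before recording, watch ten seconds of live brightfield to check that the outlines stay still.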